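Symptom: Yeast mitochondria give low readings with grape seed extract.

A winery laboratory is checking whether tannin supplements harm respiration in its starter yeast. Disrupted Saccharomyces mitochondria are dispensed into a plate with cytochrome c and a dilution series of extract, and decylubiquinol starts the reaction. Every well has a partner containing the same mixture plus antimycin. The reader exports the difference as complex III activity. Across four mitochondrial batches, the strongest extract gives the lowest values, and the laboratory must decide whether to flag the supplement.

First check: Open the raw slopes and see which well of each pair changed. The exported number shrinks just as readily when the antimycin well gets faster as when its partner gets slower.

Why it matters: Grape seed polyphenols can exchange electrons with the assay reagents. Because this chemistry draws on the same substrates as the enzyme, it need not proceed equally in blocked and unblocked wells. Equal amounts of extract therefore do not guarantee a valid correction. As an arithmetic example, a total fixed at 50 with a blank that climbs from 10 to 30 would halve the reported activity.

Procedure:

1. Tabulate the initial total rate T, the antimycin rate B and S = T − B for each batch at each dilution.
2. Express each as a change from that batch's solvent wells, with confidence intervals across batches. Use ΔS = ΔT − ΔB to divide the loss between its two sources.
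3. Make the report's main graph show all three rates against extract dose on one absolute scale.
4. Read the curves together. Inhibition is supported when T declines over a level B. Suspect interference when B climbs beneath a level T, provided the interval for ΔT is narrow enough to exclude a meaningful drop. When the curves approach from both sides, both effects may be present.
5. Wherever B climbs, run mitochondria-free wells containing extract plus cytochrome c, extract plus quinol, and all three. Quiet wells cannot exclude an electron route that depends on mitochondrial material.
6. Measure oxygen consumption before flagging or clearing the supplement, because extra electron transfer could also cover up a slowed enzyme.

Resolution: Record a loss explained by B as a raised insensitive rate that suggests nonspecific electron transfer, with inhibition unproven. Keep the usual export if B stays level and the enzyme-free wells show no extract effect. There is too little evidence to name a safe extract concentration, so determine it from these dilutions.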